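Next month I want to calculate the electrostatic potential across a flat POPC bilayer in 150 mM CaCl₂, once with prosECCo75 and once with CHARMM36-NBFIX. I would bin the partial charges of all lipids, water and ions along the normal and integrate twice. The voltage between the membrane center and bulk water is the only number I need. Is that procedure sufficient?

Yes. Profiles fall short when used to compare calcium binding on POPC, where similar curves conceal far fewer contacts with NBFIX. You want a voltage, and Poisson's equation needs only the charge distribution, with no definition of a bound ion.

Center the bilayer, average the total charge density ρq(z) using each model's own charges, and solve d²ψ/dz² = −ρq(z)/ε₀, setting the field and potential to zero in bulk water. Read off ψ at the membrane center and report it for each model.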